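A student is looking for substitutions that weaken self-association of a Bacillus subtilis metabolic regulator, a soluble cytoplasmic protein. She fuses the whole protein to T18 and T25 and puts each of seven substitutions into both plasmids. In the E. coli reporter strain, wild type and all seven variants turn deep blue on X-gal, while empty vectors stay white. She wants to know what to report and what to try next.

**1. When would uniformly blue spots call for a different construct?**

They would if the protein were held in the membrane by a single helix and associated through a periplasmic domain. Such fusions can conceal weakened binding, perhaps because anchoring concentrates them or periplasmic partners link them. The remedy, which rests on limited evidence and should be checked by crosslinking, is to express the tagged domain in the cytoplasm without its anchor or a signal peptide.

**2. Does that concern apply to her regulator?**

It does not. Her protein is soluble and already resides in the cytoplasm. There is no anchor to remove, and periplasmic partners cannot reach it. Whole-protein fusions are the appropriate constructs, and she can read the plates in the ordinary way.

**3. What should she conclude and do?**

She should report that none of the substitutions detectably reduces self-association under these conditions. Plate color is qualitative, so she can measure β-galactosidase activity in replicate cultures if modest differences matter. She can then test further positions using the same vectors and controls.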